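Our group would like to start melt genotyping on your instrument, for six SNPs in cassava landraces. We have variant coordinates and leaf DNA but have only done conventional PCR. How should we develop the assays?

Start with short-amplicon high-resolution melting, which is ordinary PCR with a saturating dye and a final melt, and validate each assay on a small panel before running the collection.

- Retrieve about 200 bases either side of each SNP from the matching cassava assembly version. Design two primer pairs per SNP, with melting temperatures near 60 °C and products of 50 to 100 bp, avoiding known variants and duplicated regions. Even a mismatch at a primer's 5′ end can sometimes favour the other allele, making a heterozygote look nearly homozygous.
- Dilute all DNA to about 5 ng/µl in the same buffer. Try 10 µl reactions containing HRM master mix, 10 ng DNA and 0.2 to 0.3 µM of each primer.
- Run 40 cycles with an annealing gradient of 56 to 64 °C, then melt from 65 to 95 °C in roughly 0.1 °C steps. Keep pairs giving one band and a Cq below 30. If amplification is late, try further dilution, since cassava leaf extracts often contain inhibitors.
- Test about 24 diverse landraces and sequence a longer product from two or three per cluster. Include these confirmed genotypes and a water blank on every plate. If heterozygotes give more than one curve shape, check both primer sites in those sequences and replace any primer covering a variant.

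A/T and C/G SNPs often give overlapping homozygotes. Mixing samples with a known homozygote before PCR resolves them, and KASP is a good fallback for stubborn sites. Before ordering, check with us that your plates, seals and dye suit the instrument.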